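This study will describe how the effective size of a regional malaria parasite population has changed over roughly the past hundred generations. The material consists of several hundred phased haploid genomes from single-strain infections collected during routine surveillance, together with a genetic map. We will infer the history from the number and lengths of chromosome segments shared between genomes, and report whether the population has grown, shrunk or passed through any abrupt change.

**Rationale.** IBDNe can show a dip near 20 generations ago without any demographic event. Mean segment length is 50/g cM at age g, which seems to implicate errors near 2.5 cM. However, part of the dip can come from correctly called segments younger than 1.5 generations, shared by immediate relatives. Assessing their contribution is our priority.

**Calling.** We will use hmmIBD with a 2 cM minimum. We will not adopt 4 cM to smooth the curve, because it retains relatives' segments and makes older estimates less precise or too low. Any replacement caller will have its marker-density thresholds grid-searched in simulations until false positive and false negative rates are low and balanced.

**Simulation.** We will generate smooth histories matching our sample size, recombination rate and marker density. Using the saved genealogies, we will identify true segments younger than 1.5 generations and flag called segments overlapping them within the same pair. We will then fit four inputs: all true segments, true segments without the young ones, all calls, and calls without the flagged ones. Comparing before with after measures the effect of relatives, while comparing true with called measures calling error.

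**Field samples.** Since real segment ages are unknown, we will calculate relatedness as each pair's summed segment length divided by map length. We will remove genomes until no pair exceeds 0.9, 0.5, 0.3 and 0.2 in turn, refitting each time. The lower thresholds reach siblings, which often share a quarter to half of their genomes and survive clone removal. This proxy is unvalidated, so we will also apply it to the simulations to see when it starts inflating recent estimates.

**Reporting.** We will present the broad trend and label any such dip a possible artifact of close relatives. Real bottlenecks remain possible, but we will date none and claim no recovery without independent evidence, even if the dip survives filtering.

**Limitations.** The explanation is partial and rests on limited, idealized simulations. Other groups' results are mixed, so anyone adopting this plan should verify it under their own conditions.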